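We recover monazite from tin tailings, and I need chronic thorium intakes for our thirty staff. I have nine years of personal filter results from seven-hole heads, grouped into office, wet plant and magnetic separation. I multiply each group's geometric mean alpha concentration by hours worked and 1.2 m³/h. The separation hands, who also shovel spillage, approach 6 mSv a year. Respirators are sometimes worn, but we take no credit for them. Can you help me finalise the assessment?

Your separation hands need a bioassay check, since group air results can understate their intakes severalfold.

1. Confirm that their predicted excretion exceeds detection limits and dietary background, then collect repeated 24-hour urines for ICP-MS, including unexposed controls.
2. Divide each background-corrected result by the current ICRP prediction for 1 Bq/day over that person's service. Assume Type S absorption, nose breathing and measured particle size, then vary those assumptions. Add lung counting if burdens should reach 10–30 Bq.
3. Recalculate everyone's air estimate with arithmetic means, using 1.7 m³/h for shovelling. Sample the separation hands individually, and validate your heads, which can read twofold low on coarse dust.
4. Weigh the filters. At a loading of L mg/cm², the percentage of alpha counts lost is about 30.3L − 4.90L² + 0.283L³. Correct for this, then divide chain activity by six for thorium-232, assuming equilibrium.
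5. Compare both estimates over matching years, and reassess anyone with a persistent gap. Uncredited respirators cannot explain higher bioassay results.

Whether these air corrections close such gaps is untested, so let your own comparison decide. For low-dose staff, corrected air sampling is enough.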